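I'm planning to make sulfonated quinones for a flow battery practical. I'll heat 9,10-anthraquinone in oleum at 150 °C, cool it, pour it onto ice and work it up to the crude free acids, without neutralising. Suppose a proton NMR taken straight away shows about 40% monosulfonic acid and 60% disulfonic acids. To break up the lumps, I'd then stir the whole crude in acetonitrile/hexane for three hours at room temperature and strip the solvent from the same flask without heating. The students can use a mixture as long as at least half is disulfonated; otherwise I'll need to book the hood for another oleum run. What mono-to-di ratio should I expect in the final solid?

You begin with 40 parts mono to 60 parts di, ten points above your threshold. For that to change, sulfonic acid groups must be added or removed, or one component must be selectively destroyed or leave the flask.

Because you have not neutralised, the crude probably carries sulfuric acid and water. Could sulfonation continue? The ice both cooled the mixture and destroyed its free sulfur trioxide. Anthraquinone is so deactivated that you needed oleum at 150 °C, so damp acid at room temperature should do nothing further. The reverse reaction also needs severe heating, making desulfonation equally implausible during a three-hour stir.

Now consider the solvents. Hexane is essentially inert here. Acetonitrile may dissolve one acid more readily than the other, and it forms a separate layer from hexane. That would matter if you filtered or decanted, but you are evaporating from the same flask. Neither sulfonic acid is volatile, so whatever dissolves comes back down. It may settle unevenly, with the more soluble material forming a film on the glass, but the overall composition is preserved.

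Acetonitrile can also react with strong, wet acid, slowly giving acetamide and eventually acetic acid and ammonium salts. A little of that could add NMR signals or change a counterion, without altering the number of sulfonic groups on any ring. Likewise, stripping without heat leaves water and sulfuric acid behind, so the product may be sticky and weigh more than its quinone content suggests. That affects the concentration of the students' solutions, but leaves the ratio alone.

Expect about 40% mono and 60% di in the final solid, within the few points of uncertainty in your NMR integration, and do not book another oleum run. Just scrape down the walls and mix the whole batch before dividing it among the students. Taking your first spectrum as representative, I am very confident that the material will still be more than half disulfonated.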